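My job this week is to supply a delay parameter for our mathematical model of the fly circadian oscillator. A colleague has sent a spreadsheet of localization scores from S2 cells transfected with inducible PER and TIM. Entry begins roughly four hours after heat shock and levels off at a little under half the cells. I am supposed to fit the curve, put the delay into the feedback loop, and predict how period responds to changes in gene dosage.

The plateau is below half, and only PER and TIM were transfected. That is how entry can look when a subline lacks enough importin α1, the adaptor that binds TIM and lets it ferry PER inward. Raising importin levels does not seem to shift period in flies, so I could be building a limitation of this culture into every prediction.

Before fitting, I will request the following work on the same subline.

First comes an importin α1 immunoblot and a wild-type pilot comparing added importin α1 against empty vector. This matters most, because low importin is only an inference from sparse evidence. If entry advances or the plateau rises, capacity is limiting.

In that case we redo the series with three plasmids, encoding inducible PER, inducible TIM and a constant amount of constitutive importin, beside wells lacking the third. Only intact importin will do. Without its importin-β-binding domain it holds TIM more strongly but delivers it badly.

The supplemented controls should show cytoplasmic staining for PER alone, uniform staining in at most about half the cells for TIM alone, and exclusion of both when TIM's nuclear localization signal is disabled.

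Induction is a half-hour at 37°C, about two days after transfection. I want fixation at zero, one, two, three, four, six and eight hours, or I could miss an early rise. Each condition needs 100 or more blindly scored cells, with separate columns for uniform and nuclear. I will estimate onset and plateau separately.

If entry turns out efficient without help, we can instead verify dependence by importin knockdown, which should exclude PER and TIM and leave CLOCK nuclear.

A shorter lag with importin means I report a contribution from import capacity. Any remaining lag might include real regulation, since phosphorylation controls entry and efficient cells can still take five or six hours. The model's delay must therefore be checked against pacemaker neurons. For now, I will label the spreadsheet value as possibly reflecting low importin α1.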